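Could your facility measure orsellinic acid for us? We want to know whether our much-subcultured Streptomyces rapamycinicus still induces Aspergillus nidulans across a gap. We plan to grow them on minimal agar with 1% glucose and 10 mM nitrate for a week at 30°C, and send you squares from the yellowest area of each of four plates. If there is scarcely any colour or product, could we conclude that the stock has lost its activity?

We can, but your test judges a supplier by the response of a population that is free to expand. When more parties draw on the same supply, individual shares fall even though the supplier is unchanged. We see something similar in peptide searches, where surplus candidate sequences capture spectra from the true ones, and good data give fewer correct identifications.

On your plates, the inducer would be shared across a dense fungal colony. Such colonies show barely visible induction even with an active bacterium, possibly because the dose per cell is too low, although nutrients may also act directly. A negative result would therefore not condemn your stock, and we can't assume that LC-MS would rescue the test.

Please grow the fungus sparsely before sending anything. Use salts agar with no added carbon or nitrogen, and confine food to two 15 mm plugs, minimal agar for the fungus and M79 for the bacterium. Include an early-passage stock at the same spacing, and a fungus-only plate. Send 1 cm squares from the thin mycelium facing each bacterium. Loss of activity becomes credible if the early stock induces and yours does not.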